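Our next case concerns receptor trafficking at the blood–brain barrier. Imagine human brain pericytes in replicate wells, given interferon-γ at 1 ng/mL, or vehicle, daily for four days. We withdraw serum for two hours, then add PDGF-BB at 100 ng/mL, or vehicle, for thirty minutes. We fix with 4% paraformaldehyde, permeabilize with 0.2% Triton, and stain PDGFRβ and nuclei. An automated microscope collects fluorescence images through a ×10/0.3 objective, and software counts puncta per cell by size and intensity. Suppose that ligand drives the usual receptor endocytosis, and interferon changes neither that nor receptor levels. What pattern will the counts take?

The count depends on receptor becoming concentrated into spots bright enough to pass a threshold. Two hours without serum reduces background stimulation, leaving much of the PDGFRβ diffusely spread over the membrane. PDGF-BB at 100 ng/mL, roughly 4 nM, is near saturating, and thirty minutes is enough to collect much of the receptor in endosomes. Some degradation will have begun, but substantial receptor should remain.

One concern is that the puncta could be surface clusters. Triton gives antibody access to both surface and internal receptor, and a ×10/0.3 objective has roughly 1 µm lateral resolution and a depth of field covering most of a flat pericyte. The images therefore cannot locate a spot inside the cell. To mislead here, however, bright surface clusters would have to persist and rival the endosomes. With normal endocytosis, clusters enter within minutes, and their cargo pools into brighter structures that this objective detects more readily. Neighbouring endosomes may merge in the image, compressing the count without reversing its direction.

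The processing could also create or erase spots. Paraformaldehyde can leave some membrane proteins mobile enough for antibodies to patch them, while Triton extracts lipids and some protein. Ordinary fixation at 4% followed by 0.2% Triton generally retains endosomal receptor well, and any patching should add only modest background across all wells.

Finally, four days of interferon could alter cell number or spreading. Counting per cell handles the former, and a shape change would have to be pronounced to move many bright endosomes across the detection threshold.

The counts should thus be low in both groups without PDGF-BB and clearly higher, by about the same amount, in both groups given it. There should be a ligand effect, with no appreciable interferon effect or interaction, and the rise is a reasonable relative measure of internalization.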